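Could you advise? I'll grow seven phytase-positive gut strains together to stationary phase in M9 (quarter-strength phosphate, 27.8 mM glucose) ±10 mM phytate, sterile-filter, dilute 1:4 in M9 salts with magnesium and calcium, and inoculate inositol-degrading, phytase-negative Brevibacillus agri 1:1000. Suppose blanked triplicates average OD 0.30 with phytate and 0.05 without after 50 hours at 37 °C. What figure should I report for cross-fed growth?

The first check is whether phytate could supply enough carbon. A fourfold dilution leaves at most 2.5 mM inositol, or 0.45 g/L. At typical aerobic yields, that supports roughly 0.2 g/L of dry biomass, or an OD of about 0.4 to 0.6 over a 1 cm path. An increase of 0.25 is therefore feasible, although inositol alone would account for it only if about half the phytate were fully dephosphorylated and left unconsumed by the donors.

Carbon left over from glucose is the next concern, since roughly 5 mM glucose in the undiluted filtrate could give similar growth. The culture without phytate began with the same glucose, however, and its filtrate supports an OD of only 0.05, so ordinary carryover contributes little. That subtraction could be imperfect because phytate also changes the donor culture. Metal binding could slow glucose use, while extra buffering and released phosphate would favour its completion. Nothing given points to a large excess of glucose in the phytate arm, and a glucose assay on both filtrates would readily check it. Dilution into M9 salts with magnesium and calcium also largely evens out phosphate supply and pH for the recipient.

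Finally, calcium or magnesium phytate can precipitate and scatter light. At the usual M9 calcium concentration of about 0.1 mM, and with precipitate from the first culture filtered out, a haze of 0.25 is unlikely. Blanking against each matching uninoculated medium accounts for what does form.

The figure to report is a net OD increase of 0.25 at 50 hours, alongside the underlying values of 0.30 and 0.05. It should be described as phytate-dependent growth of B. agri on the consortium's diluted spent medium. This is consistent with cross-feeding on released inositol, although naming inositol as the transferred substrate would require measuring it.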